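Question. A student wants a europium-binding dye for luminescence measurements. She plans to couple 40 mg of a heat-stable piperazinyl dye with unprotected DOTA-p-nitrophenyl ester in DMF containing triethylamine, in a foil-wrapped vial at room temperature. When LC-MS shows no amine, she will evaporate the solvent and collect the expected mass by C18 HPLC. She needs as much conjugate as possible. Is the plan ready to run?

Model answer. The plan takes the loss of starting material as its signal to purify, although the reagent has several unprotected sites besides the one meant to react. In such reactions, the desired bond can form in molecules that also carry something extra. A separation aimed at one mass rejects them all, even if the extra group is removable.

Here the spare sites are DOTA's remaining carboxylic acids. The conjugate can carry one to three additional p-nitrophenyl groups, presumably as esters, though their origin is unknown. The student would discard that share of her dye as by-products.

The plan needs another step, because these particular adducts revert to product on heating. Once the amine is gone, she should search for masses of amine + 386.18 + 121.02n, with n from 0 to 3. If any adducts appear, she should stir the mixture at 70 °C for 3 hours, before evaporating or acidifying it. She should then confirm on a cooled sample that they have disappeared and the product peak has grown, and only then run the HPLC.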